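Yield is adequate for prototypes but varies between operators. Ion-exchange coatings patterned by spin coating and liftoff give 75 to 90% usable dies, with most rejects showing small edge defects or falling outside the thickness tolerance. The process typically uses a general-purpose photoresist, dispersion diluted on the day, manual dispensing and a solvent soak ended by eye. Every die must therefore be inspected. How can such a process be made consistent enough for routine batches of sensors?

Standardise the coating and stop it bridging the resist edges. Bridged polymer must tear, causing edge defects, while pooling in the openings adds to thickness variation from dilution and dispensing.

1. Prepare dispersion by mass in one batch, check its solids content and store it tightly sealed.
2. Dispense a fixed, centred volume, with a programmed spin, consistent delay, controlled humidity and fixed bake.
3. Try much thicker resist, starting with 15 to 20 µm of AZ 4620 for submicron Nafion. The wet coating can submerge general-purpose resist, whereas deep wells help isolate each pad as it dries. The gain is uncertain, especially for small pads or other ionomers, so check edges and pad thickness on a coupon.
4. Use a timed soak in fresh solvent.

If rejects persist, switch to blanket coating and etching. Pattern resist on top, two to three times thicker than the coating, reversing the mask polarity or resist tone. Etch in oxygen plasma for the measured clearing time plus 20%, protecting any silver or carbon. Strip for a fixed time. Recondition the film to the required ionic form, and confirm that sensor response matches your existing devices. For large features, automated spot dispensing avoids lithography altogether.

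Qualify the process with three batches across at least two operators, recording edge and thickness rejects separately so you can see which change helped. Once yield consistently meets your target, replace full inspection with a five-point thickness check and a sample of dies from each wafer, tracked on a control chart.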